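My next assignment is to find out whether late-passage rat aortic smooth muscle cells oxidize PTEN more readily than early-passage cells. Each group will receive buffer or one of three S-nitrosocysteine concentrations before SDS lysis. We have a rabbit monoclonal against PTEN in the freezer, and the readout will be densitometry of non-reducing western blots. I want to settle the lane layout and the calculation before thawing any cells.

The layout needs DTT partners for all samples. With this treatment and cell type, at least one monoclonal, AB_390810, largely misses oxidized PTEN, making the oxidized-to-total ratio too low. That could obscure a passage difference. I should test our antibody, since others may behave differently.

So I will divide each lysate, buffer controls too, and incubate it with or without 20 mM DTT, shaking for 30 minutes at 25°C. After quenching in non-reducing sample buffer with 100 mM maleimide, equal loads go side by side. A total protein stain will correct for loading. Adding up the PTEN bands cannot do that job if some PTEN goes unseen.

DTT should return every dose to its own passage's control level. If it doesn't, I will investigate lost protein, irreversible oxidation or incomplete reduction.

Should the summed bands without reductant equal their DTT partners throughout, I can use the ratio. Should they fall short while DTT restores the signal, I will compare passages by percentage loss of the reduced band, each against its own buffer control.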